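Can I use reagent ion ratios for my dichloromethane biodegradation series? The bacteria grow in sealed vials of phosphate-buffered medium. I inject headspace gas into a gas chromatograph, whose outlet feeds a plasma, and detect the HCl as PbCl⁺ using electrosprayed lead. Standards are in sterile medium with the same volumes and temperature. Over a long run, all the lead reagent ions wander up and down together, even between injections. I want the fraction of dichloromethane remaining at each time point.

The standard approach is to divide PbCl⁺ by the summed reagent ions, and its weakness is the assumption that any reagent signal lost represents ionizing ability lost. That breaks down when phosphorus reaches the plasma with the analyte. The original ions become PbH₂PO₄⁺, which probably still ionizes HCl because lead is selective for chloride, a preference you can anticipate from aqueous formation constants. The chlorine response then drops only about a third as far as the reagent ions, and division overcorrects.

You are injecting headspace, though. Phosphate salts are not volatile and stay in the vial, so your buffer cannot cause that conversion. Wandering that continues between injections points to changing spray output or transmission, which should move reagent and analyte ions together. Go ahead with the ratios as follows.

1. Integrate the PbCl⁺ peak at the retention time of dichloromethane, subtracting the local baseline. This removes the steady background from any chloride in the lead electrolyte.

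2. Add up the intensities of PbOH⁺, PbNO₂⁺ and PbNO₃⁺, with their hydrates, just ahead of the peak. Use the same window in every run.

3. Calculate R as the peak area divided by that sum for all samples, standards and blanks, and subtract the blank value.

4. Plot R against concentration for the standards, and read your samples within the linear range. Your matched medium, volumes and temperature account for partitioning into the headspace, provided the vials have equilibrated.

5. Divide each concentration by its time-zero value to get the fraction remaining. Compare it with sterile vials sampled on the same schedule, so that leaks and sampling losses are not counted as degradation.

6. Confirm that a repeated standard gives a steady R across the run, as you would for any drift correction.

You do not need a separate correction for phosphate.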